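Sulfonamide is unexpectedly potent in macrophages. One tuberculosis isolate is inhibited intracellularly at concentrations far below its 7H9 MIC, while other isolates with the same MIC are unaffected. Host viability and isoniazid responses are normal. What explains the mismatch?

The best bet is a defect in MetH, the vitamin B12-dependent methionine synthase. Standard 7H9 lacks B12, so the backup enzyme MetE compensates. Macrophages appear to supply B12, which represses MetE, probably trapping folate as methylfolate and increasing sulfonamide potency.

Check metH for truncations and repeat the MICs beside two unaffected isolates: unsupplemented, with B12 (titrating upward from 1 µM), and with B12 plus 1 mM methionine. Include drug-free controls for each, since B12 alone can starve such strains of methionine. A large drop only in this isolate, persisting with methionine, supports trapping. Confirm by complementing metH.

Otherwise, sulfonamides compete with para-aminobenzoic acid (PABA), so an isolate that makes too little on host nutrients would become hypersensitive. An envelope or efflux defect could raise drug accumulation, or poor intracellular fitness could exaggerate partial inhibition. Normal isoniazid responses make these last two less likely.

Repeat the intracellular dose response with matched inocula and untreated CFU counts at the start and end. Add PABA at about 0.1, 1 and 10 µg/mL. RPMI already contains 1 µg/mL, so use DMEM with 10% serum for B12, keeping your usual medium as a control. Rescue supports folate inhibition, but does not explain the isolate difference. If untreated growth is poor, compare isolates over similar numbers of doublings. If growth is normal, test rifampicin, since increased sensitivity would favor an envelope defect.

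If B12 has no effect, repeat the MICs at pH 6 and, separately, with cholesterol as the carbon source. Sequence the isolates, checking PABA, folate and envelope lipid genes, and complement the best candidate. If nothing emerges, compare drug accumulation by LC-MS.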